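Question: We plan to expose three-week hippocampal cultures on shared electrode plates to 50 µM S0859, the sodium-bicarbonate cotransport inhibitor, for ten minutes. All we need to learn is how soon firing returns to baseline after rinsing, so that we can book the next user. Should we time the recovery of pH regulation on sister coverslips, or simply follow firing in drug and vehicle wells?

Best answer: Reading network activity under one inhibitor usually makes me cautious, because a drug that disturbs two processes gets both effects credited to its named target. In dendrites, for instance, blocking N-type calcium channels also weakens a coupled potassium current, so the calcium signal misrepresents those channels' share.

The hazard exists here too. At 50 µM, S0859 can abolish postsynaptic GABA-A responses within minutes while sparing glutamatergic currents, so altered firing wouldn't demonstrate transporter involvement.

But that error requires you to assign a cause, and you are only setting a waiting time. Whichever action disturbs firing, the plate is ready when firing recovers. Take your second option. Record a baseline, treat, rinse all wells alike, and note when the drug wells settle back into the vehicle range.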